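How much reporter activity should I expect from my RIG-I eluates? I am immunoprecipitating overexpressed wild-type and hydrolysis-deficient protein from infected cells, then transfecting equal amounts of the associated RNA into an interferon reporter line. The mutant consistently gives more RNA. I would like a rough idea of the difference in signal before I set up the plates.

The usual estimate divides wild-type activity by the fold increase in yield, which wrongly takes viral capture to be unchanged. Expect almost no activity above background. Unable to release host duplexes, the mutant apparently fills up with ribosomal RNA at the expense of viral ligands.

Run a control pulldown and a wild-type dilution series to determine relative activity per nanogram. Multiply that by the mutant-to-wild-type ratio of RNA yield per recovered protein. A value far below one indicates loss beyond dilution. If you detect nothing, report an upper limit.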